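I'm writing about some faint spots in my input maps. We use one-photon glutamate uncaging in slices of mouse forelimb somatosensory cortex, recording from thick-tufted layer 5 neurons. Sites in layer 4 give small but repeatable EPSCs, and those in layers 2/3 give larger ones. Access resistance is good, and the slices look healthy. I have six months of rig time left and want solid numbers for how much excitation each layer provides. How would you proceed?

Most people would turn up the laser and average more sweeps. However, each flash also drives parvalbumin (PV) interneurons, which spike ahead of excitatory cells and seem to hold some below threshold. Averaging preserves this bias, and stronger flashes drive the interneurons too. It varies across layers, so your faint sites may be disproportionately underestimated. Clamping at chloride reversal won't bring back the lost spikes, and removing GABA-A inhibition with drugs triggers epileptiform activity.

Spend your time on maps with PV firing briefly suppressed by halorhodopsin.

1. Give PV-Cre mice a Cre-dependent eNpHR3.0 virus, and slice 2–4 weeks later. Make sure the labeled region, typically 0.5–1 mm, contains all your sites.
2. Work at room temperature, with calcium and magnesium at 2 mM each, MNI-glutamate at 100 µM and D-AP5 at 50 µM in the ACSF. Hold cells around −60 mV with a cesium gluconate internal.
3. Try 0.3–0.8 ms flashes of 355 nm at 50 mW. Space targets by 100 µm and hit one every 5 seconds, pseudorandomly.
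4. Fit a yellow-reflecting, UV-transmitting dichroic, and cover the field with 593 nm light from 7 ms pre-flash to 60 ms post-flash. Calibrate this carefully, using cell-attached recordings to show that labeled PV cells no longer spike to uncaging.
5. Run every cell with yellow on and yellow off.
6. Add the amplitudes of EPSCs arising 3–25 ms post-flash, treating faster events as direct. Remove the background, which is spontaneous rate × mean amplitude × 22 ms.
7. Quote the yellow-on values and each layer's on/off ratio. Keep the lighting matched for any spike-count normalization.

To validate the silencing, step to −5 mV. IPSCs with 2–10 ms onsets should fall by roughly half, with later ones little affected. Also confirm that EPSC frequency is back to baseline in about 10 ms, since a lingering rise suggests polysynaptic recruitment.

The supporting data are limited and the mechanism is inferred, so trust your within-cell comparison. Present your numbers as lower bounds, because perhaps half of PV cells will lack opsin, other interneurons stay active and slicing severs connections.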